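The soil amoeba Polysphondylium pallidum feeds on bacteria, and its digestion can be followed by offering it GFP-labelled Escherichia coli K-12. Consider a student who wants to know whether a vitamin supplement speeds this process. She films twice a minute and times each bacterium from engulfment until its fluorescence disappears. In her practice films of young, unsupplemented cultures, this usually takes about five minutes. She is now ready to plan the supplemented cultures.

The first task is to find conditions in which unsupplemented amoebae digest slowly. Five minutes spans only ten frames, so even a useful supplement has little time to remove, and its effect could be lost in the scatter.

Culture density is worth trying. In Dictyostelium fed Klebsiella, growth to 2–5 × 10⁶ cells/mL slows destruction roughly three- to sixfold. This effect is unexplained and may not carry over to another species, so the student must check it. She should harvest untreated cells at several densities and adopt the lowest that gives a median fluorescence survival of 15–20 minutes with normal movement and feeding. If none does, a negative result will remain inconclusive.

She then grows both groups to that same density, because a denser control could make the supplement look effective. Each independent experiment yields two Kaplan–Meier curves, with bacteria still glowing at the end of tracking censored. Using the areas under these curves over 0–75 minutes, she calculates 100 × control area / treated area. Values consistently above 100 indicate faster digestion at that density.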